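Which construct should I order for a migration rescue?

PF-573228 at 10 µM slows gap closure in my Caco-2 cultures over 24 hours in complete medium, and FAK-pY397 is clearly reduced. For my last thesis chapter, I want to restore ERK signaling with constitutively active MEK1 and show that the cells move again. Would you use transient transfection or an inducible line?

Before ordering either, find out whether there is anything to restore. In Caco-2, this drug can lift phospho-ERK above control within an hour and hold it there a day later, despite lower pY397 and slower closure. Reports from other lines include drops and no change, so check yours.

Harvest at 1 and 24 hours with vehicle partners. Blot both kinases, divide each treated phospho/total ratio by its vehicle ratio, and test in both directions. If phospho-ERK falls, the rescue makes sense. If it rises, active MEK1 would boost an already elevated signal.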